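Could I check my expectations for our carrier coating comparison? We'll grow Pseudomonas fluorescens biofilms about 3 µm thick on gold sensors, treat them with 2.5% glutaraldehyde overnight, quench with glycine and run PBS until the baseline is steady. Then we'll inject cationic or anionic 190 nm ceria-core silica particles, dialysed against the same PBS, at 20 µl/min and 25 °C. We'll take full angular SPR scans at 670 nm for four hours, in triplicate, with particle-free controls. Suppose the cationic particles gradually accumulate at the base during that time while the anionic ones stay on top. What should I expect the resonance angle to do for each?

What matters most is where the particles sit relative to the sensing field. At 670 nm, the plasmon's sensitivity falls away over roughly 100 to 200 nm from the gold. Your biofilm is at least fifteen times thicker, so particles on top are effectively invisible to that resonance, while a 190 nm particle at the base lies largely within range.

The direction then depends on what the arrivals replace. Hydrated biofilm has a refractive index around 1.35 to 1.38, silica is near 1.45, and ceria is higher still. Filling just 1% of the sensed volume would add about 0.001 to the index, giving a shift of order a tenth of a degree, which is comfortably measurable. Porous shells would reduce that without reversing it.

Could the film's own response outweigh this? In a living biofilm, cationic particles might cause leakage, detachment or movement of cells away from the gold, lowering the angle despite their arrival. Overnight glutaraldehyde kills the cells and crosslinks their proteins, making such losses much less likely. Polysaccharides are less thoroughly fixed, but their charges are already well screened in PBS, so I would not expect enough swelling to cancel the signal. Dialysis, the settled baseline and particle-free runs cover buffer mismatch and drift.

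A film this thick can also affect other parts of a full scan. Particles on its outer surface may alter the region near the critical angle, or shift a waveguide feature if the film is uniform enough to support one. Such changes could appear with either coating and are separate from the main plasmon minimum.

Expect a gradual rise in resonance angle for the cationic particles, possibly after a transit delay and flattening if the base fills, and little or no change from the controls for the anionic ones. Given the distributions you describe, I am confident of that pattern, though much less so of the size of the rise.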